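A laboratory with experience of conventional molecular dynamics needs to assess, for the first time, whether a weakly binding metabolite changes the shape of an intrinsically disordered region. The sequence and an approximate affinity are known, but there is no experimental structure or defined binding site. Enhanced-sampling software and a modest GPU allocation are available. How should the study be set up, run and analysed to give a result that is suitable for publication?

I'd run matched REST2 simulations with and without the metabolite, repeat each independently, and test the result experimentally. Use a force field built for disorder, such as a99SB-disp with its own water, and compatible ligand parameters such as GAFF2, checking protonation and torsions. A construct of 20 to 40 residues is realistic on modest resources. Cap any artificial ends.

Start from varied conformations in a dodecahedral box large enough to keep extended states clear of their periodic images. Match experimental salt, pH and temperature, and keep everything except the ligand identical. Estimate occupancy from the affinity first: one molecule in an 8 nm cube is about 3 mM, so much weaker binding may need several copies and a check for aggregation.

Scale only the protein, using around 16 replicas spanning effective temperatures of 300 to 500 K. Attempt exchanges every 1 to 2 ps, and use a 50 ns pilot to confirm at least 20% acceptance and estimate the cost. Plan on 1 to 3 μs per replica. If that is unaffordable, shorten the construct or try five conventional runs of a few microseconds per condition, which can suffice when there is little persistent structure.

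Calculate ensemble properties from the unscaled replica only, after discarding equilibration. Use demultiplexed trajectories to check for repeated trips through the ladder and many binding and unbinding events. Compare Rg distributions, residue helicity and contact maps between conditions, then compare bound and unbound frames each with the protein-only run. Obtain uncertainties from block averaging and independent repeats, and check that conclusions survive changes in the contact cutoff. The protein-only run should be the reference for any claim, because unbound frames can be more expanded than the free protein even in apparently converged runs, mimicking compaction on binding. The bias may differ between systems, so report any mismatch.

If the region is transiently helical, map Rg against a helicity measure such as Sα and compare the population of compact helical states, varying the thresholds that define them. That population can grow while mean Rg stays unchanged.

For publication, compare the apparent affinity with the measured one, validate the free ensemble against NMR shifts or SAXS, and ideally include a nonbinding analogue. Deposit the inputs and trajectories. If no change emerges, report the largest effect your uncertainties allow.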